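Confirm formate secretion in the exact strain you use

In anaerobic broth culture, the *Gardnerella vaginalis* type strain, ATCC 14018, secretes no detectable formate, whereas strain UPII 315-A and isolates of several other *Gardnerella* species do. Letting the type strain represent the species, as is usual, would lead you to conclude wrongly that *G. vaginalis* makes none. You would also risk missing cross-feeding, since at least one other vaginal anaerobe consumes formate from UPII 315-A spent medium. Strain choice affects inhibitor testing too, as hypophosphite, which blocks formate production, reduces growth less in ATCC 14018 than in UPII 315-A.

ATCC 14018 reportedly has a premature stop codon in its gene for pyruvate formate-lyase, the enzyme that makes formate from pyruvate. This is the likely explanation, although another defect in the same pathway remains possible. Measuring secretion reveals the problem either way.

By default, use a known producer such as UPII 315-A for formate work.

To check another strain, grow it beside that producer in triplicate, anaerobically at 37°C for 48 h in your intended medium. Measure OD600 and supernatant formate, subtracting uninoculated medium blanks. The comparison counts only if both strains grow well and the control secretes formate. If your strain also secretes formate, use it whatever its type status. If it does not, switching to the producer is the first thing to try.

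For *Gardnerella*, NYCIII medium with an enzymatic formate assay is a workable setup, though not known to be better than others. In cervicovaginal lavage, formate is usually below that assay's detection limit, which does not rule out its production in the vagina.

Formate secretion in culture extends to isolates of several other genera associated with bacterial vaginosis, but one producer's yield need not be typical of its species. Across genera, most producers secrete more with added sodium pyruvate, for which about 9 and 83 mM are workable amounts to try. However, pyruvate does not rescue ATCC 14018, and in some isolates, including some *G. piotii* and *G. swidsinskii*, it reduces growth without raising formate.

It is unproven whether ATCC 14018 is atypical for other fermentation products, or whether type strains lose pathways more often than other isolates. For another product or species, measure that product in your own stock before generalizing. Choose a strain that performs the metabolism you need, and use type status only to break ties.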